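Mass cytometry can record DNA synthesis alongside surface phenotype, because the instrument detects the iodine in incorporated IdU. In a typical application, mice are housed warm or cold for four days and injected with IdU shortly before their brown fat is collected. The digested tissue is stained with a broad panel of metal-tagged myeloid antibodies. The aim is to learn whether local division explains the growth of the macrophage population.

The customary analysis counts IdU+F4/80+ events as dividing macrophages, but F4/80 also marks the monocyte-derived dendritic cells that expand in cold brown fat. Limited transcript evidence places most cycling in dendritic cells, so accumulation and labelling may involve different populations.

Assign identity before reading IdU. After removing eosinophils and monocytes, define macrophages by CD64 together with MerTK, and dendritic cells among the remainder by CD11c and MHCII. Compare counts and labelled fractions separately for each. Only increased labelling within the macrophage subset supports increased macrophage division.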